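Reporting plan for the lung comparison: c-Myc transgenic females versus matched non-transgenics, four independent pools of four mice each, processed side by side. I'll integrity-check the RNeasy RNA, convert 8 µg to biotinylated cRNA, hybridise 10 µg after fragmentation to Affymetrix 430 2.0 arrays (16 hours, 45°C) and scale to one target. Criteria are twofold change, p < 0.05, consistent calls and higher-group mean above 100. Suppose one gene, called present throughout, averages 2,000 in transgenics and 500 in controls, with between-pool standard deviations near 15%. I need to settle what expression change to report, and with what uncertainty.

I first considered whether the processing could manufacture this difference. RNeasy loses small RNAs but retains ordinary messages, oligo-dT priming and transcription favour 3′ ends, and biotinylation, fragmentation and hybridisation all affect brightness according to sequence. However, you are comparing the same probes on integrity-checked samples processed together, so those biases largely cancel. Signals of 500 and 2,000, present throughout, should be clear of both background and saturation. An artefact would need to differ fourfold by genotype while pools agreed within 15%, which is implausible. Arrays more commonly compress ratios somewhat.

Equal RNA input and scaling to one target also remove any overall change in RNA per cell, which c-Myc can increase. That makes your result a measure of relative abundance in whole lung, including any shift in cell composition. Scaling could only create the difference if most other transcripts fell about fourfold, which is not credible here.

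For uncertainty, the pool is your unit, giving four per group. Each mean has a relative standard error of 7.5%, so the natural log ratio has a standard error of about 0.106. With six degrees of freedom, the 95% limits are a factor of about 1.3 either way.

Report approximately fourfold higher relative expression in transgenic lung, with a 95% confidence interval of about 3.1 to 5.2 (log2 change 2.0 ± 0.37), from four pools of four mice per group. The unadjusted p value is roughly 0.00001, and the gene meets all your criteria. State that the 15% describes variation between pools, since individual mice will probably vary more.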